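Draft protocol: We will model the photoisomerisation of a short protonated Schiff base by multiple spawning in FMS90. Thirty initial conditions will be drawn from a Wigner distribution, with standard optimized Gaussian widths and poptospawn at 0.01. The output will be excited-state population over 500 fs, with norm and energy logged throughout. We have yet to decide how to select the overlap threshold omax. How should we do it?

Comments: Population stranded on functions too weak to spawn is a common worry, but your poptospawn is low enough to set that aside. The open choice is harder because a single number will define both "similar enough" and "too similar". Wherever those judgements share a cutoff, no direction of adjustment is safely more lenient. The useful settings lie between two ways of failing.

The objects being judged here are new basis functions on the receiving state. If you increase the cutoff in search of completeness, or cut it sharply for economy, you risk removing routes out of the excited state. The Schiff base would then look too long-lived, and your norm and energy logs could still be excellent.

FMS90 requires parent-child overlap above omax at the spawning point, and overlap with existing functions below omax once the child is back-propagated. Useful spawns can thus fail the former test near 0.9 and the latter near 0.1. The recommended middle range is empirical and rests on few systems, so confirm it for yours.

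1. Set omax to 0.5 for production.
2. Repeat a subset at 0.4 and 0.6, using identical initial conditions.
3. If populations differ, count accepted spawns and identify the test behind each rejection. Vary the two criteria separately if you can edit the code.
4. Report the result from within 0.4–0.6, and exclude extreme settings from the error bar.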